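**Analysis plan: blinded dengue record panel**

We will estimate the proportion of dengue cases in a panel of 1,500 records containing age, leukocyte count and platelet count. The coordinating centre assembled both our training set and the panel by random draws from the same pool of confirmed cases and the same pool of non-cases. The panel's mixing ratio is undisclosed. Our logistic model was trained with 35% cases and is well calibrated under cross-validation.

We will estimate prevalence π by expectation-maximisation. Starting at π = 0.35, we will add logit(π) − logit(0.35) to each original prediction's log odds, convert to probabilities, and take their mean as the next π, repeating until stable. Here logit means log odds. Bootstrapping both datasets, with refitting, will provide the interval.

Confirmed local diagnoses become necessary when cases or non-cases may differ between training and use, as they do across hospitals. Random draws from shared pools exclude such systematic differences, so no additional confirmation is planned.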